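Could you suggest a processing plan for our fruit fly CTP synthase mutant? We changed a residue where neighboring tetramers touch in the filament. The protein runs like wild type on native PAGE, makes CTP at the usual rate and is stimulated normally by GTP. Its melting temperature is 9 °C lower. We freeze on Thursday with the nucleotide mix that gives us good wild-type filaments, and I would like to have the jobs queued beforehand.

Most people would reuse the wild-type filament tracer, but that could skip nearly all your protein. Free tetramers can be active and regulated, and gel bands cannot establish filaments in ice. Your altered contact and lower melting temperature deserve more weight.

Queue tetramer-sized blob picking first, with a box 1.5–2 times the tetramer's longest axis, plus a larger pick for pairs. Leave helical symmetry off, and add tracing if filaments appear. This advice rests on limited evidence from another enzyme, so compare with wild type frozen at matching concentration and buffer.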